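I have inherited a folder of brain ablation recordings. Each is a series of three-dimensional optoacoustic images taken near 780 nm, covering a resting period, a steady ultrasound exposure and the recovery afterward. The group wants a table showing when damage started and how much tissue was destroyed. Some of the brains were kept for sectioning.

My first thought is to threshold the last heated frame, but what would that measure? Signal is proportional to the Grüneisen parameter times absorption times fluence. Heat raises the first, while scattering in coagulated brain probably cuts the last. The dead center could finish with less gain than its living neighbors. I need to find where the heating curve gets interrupted.

I'll express voxels as fractional change from their baseline median, rejecting any that sink as soon as heating begins. Then I'll average nested ellipsoidal shells, 0.25–0.5 mm thick, with the focus's axial-to-lateral ratio h. When the central trace reverses, damage has probably begun.

Cooling also lowers signal, so only powered frames belong in my fit to A(1 − exp(−t/τ)). A damaged shell needs a real rise, an interruption and R² under 0.95. The outermost one's two radii, entered into (4/3)πhr³, give a coarse range that may run small.

Not every group finds this behavior. I should test it and my cutoff against the saved brains, and verify that unexposed regions hold steady.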